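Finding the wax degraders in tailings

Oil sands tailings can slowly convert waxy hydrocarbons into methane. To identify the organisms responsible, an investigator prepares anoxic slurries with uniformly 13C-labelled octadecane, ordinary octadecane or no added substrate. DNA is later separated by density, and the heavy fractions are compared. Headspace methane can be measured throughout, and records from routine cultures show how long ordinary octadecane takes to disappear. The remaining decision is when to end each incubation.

Harvest each treatment when it reaches the same conversion, however far apart the dates fall. Calculate conversion by subtracting substrate-free methane and dividing by the theoretical yield, 13.75 moles per mole of octadecane. Allow the labelled slurries up to twice the customary time. Although carbon kinetic isotope effects are small, fully labelled hexadecane can be degraded many weeks late, and a common date then gives scant heavy DNA and mismatched growth stages. For octadecane this is a plausible but unconfirmed risk, which comparing your two methane curves will settle.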